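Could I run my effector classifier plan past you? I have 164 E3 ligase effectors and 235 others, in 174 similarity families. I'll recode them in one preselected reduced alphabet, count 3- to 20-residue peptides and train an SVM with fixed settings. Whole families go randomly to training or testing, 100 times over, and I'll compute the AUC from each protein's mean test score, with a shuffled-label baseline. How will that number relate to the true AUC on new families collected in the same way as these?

I'll start with what could leak. The alphabet and settings are fixed beforehand, and each protein is scored only by models that never saw its family. Remote relatives may cross the split, but new families collected the same way would have such relatives too, so that is a fair part of the task.

Could the splits be lucky? If I hold out a fifth to a half of the families, each protein is tested roughly 20 to 50 times. Averaging cuts the split noise in its score about four- to sevenfold, and I'd expect a fresh set of 100 splits to move the AUC by only around 0.01. That is too little to matter.

What runs out is independent families. You have 399 proteins but only 174 families, averaging 2.3 members, and the ligases may occupy just a few dozen. With roughly 30 to 70 ligase families and an AUC near 0.8, I estimate a standard error of 0.04–0.05, and more if one family holds many of the proteins. That is several times the split noise, and further splits won't reduce it.

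I also wonder about a downward bias. Each model trains on only part of the data, and holding out a ligase family leaves fewer ligases in training, which can lower its scores relative to those from other splits. For typical families, that shifts the class balance by under a percentage point, and averaging models recovers some of the loss from smaller training sets. I'd expect a few hundredths at most, unless one family is very large, which an AUC weighting families equally would help reveal.

So I expect your number to be an approximately unbiased, perhaps slightly conservative, estimate of the AUC on similarly collected new families, good to roughly ±0.1. I'd report it with an interval from bootstrapping whole families. The shuffled baseline should sit near 0.5, and shuffling labels by family gives the appropriate spread.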